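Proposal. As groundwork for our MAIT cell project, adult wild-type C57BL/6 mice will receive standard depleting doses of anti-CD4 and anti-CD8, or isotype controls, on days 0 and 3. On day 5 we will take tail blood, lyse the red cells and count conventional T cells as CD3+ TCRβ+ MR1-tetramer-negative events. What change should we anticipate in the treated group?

Review. The natural forecast is that cells displaying the targets will vanish. I checked the timing and cell type, because that forecast can fail for a population that expands after dosing stops. MAIT cells transferred into Rag2−/−γC−/− hosts are an example. An early course of these antibodies eliminates conventional contaminants, but the eventual MAIT frequency and subset mix are largely preserved, and nobody knows why.

Your measurement involves no expanding graft. It concerns conventional T cells in the blood of intact mice two days after a dose, which is just where antibody depletion is well established. Nearly all of those cells carry CD4 or CD8, and replacing them takes weeks.

Predict a steep fall relative to the isotype group, with a small residue that includes double-negative cells, and run the experiment as written.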